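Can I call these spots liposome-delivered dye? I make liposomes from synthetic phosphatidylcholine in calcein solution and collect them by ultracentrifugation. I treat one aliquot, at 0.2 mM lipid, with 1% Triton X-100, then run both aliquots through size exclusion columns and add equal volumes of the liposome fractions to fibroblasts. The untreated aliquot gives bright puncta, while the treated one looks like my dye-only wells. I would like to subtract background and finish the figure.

Yes, go ahead. Detergent controls can stay bright when cell-derived pellets are treated briefly and then labeled with CFSE, since surviving vesicles and protein aggregates can both carry that dye through a column. Your preparation contains no protein, and calcein is simply trapped in its aqueous interior. You also have roughly eighty detergent molecules per lipid, ample to dissolve these membranes and release the calcein for the column to remove. Subtract the dye-only value from both conditions, and report the difference as signal that depends on intact liposomes carrying the dye.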